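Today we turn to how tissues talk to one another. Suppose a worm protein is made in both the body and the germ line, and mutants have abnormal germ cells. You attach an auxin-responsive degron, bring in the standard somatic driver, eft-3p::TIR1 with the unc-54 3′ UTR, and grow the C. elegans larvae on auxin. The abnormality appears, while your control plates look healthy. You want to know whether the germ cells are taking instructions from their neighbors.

Measure the protein in the germ cells before you assign it a site of action. Although that driver was designed for the soma, it can strongly deplete germline targets, probably through weak TIR1 expression there. A protein working inside germ cells would then appear to work from outside, and your control plates would look just as healthy. The evidence rests on one target under long treatment, and other labs' results are mixed, so check at your own dose, duration and stage.

Use an independent germline marker to find the gonad's middle plane, and average about three distal regions. Subtract the background of untagged worms carrying driver and marker. Divide by the similarly corrected signal from tagged worms lacking TIR1. Do this for every driver, with and without auxin.

Now compare germline-only depletion, using sun-1p, with depletion in one somatic tissue, using ges-1p or lim-7p. If germline depletion reproduces the defect, the protein has a germline role. If somatic depletion produces it while germline protein is preserved, you may claim action from outside.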